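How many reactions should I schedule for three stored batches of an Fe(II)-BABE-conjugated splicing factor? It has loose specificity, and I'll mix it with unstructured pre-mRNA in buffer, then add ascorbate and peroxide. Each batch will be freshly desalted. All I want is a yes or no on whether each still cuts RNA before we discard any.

Best answer: Free iron could mimic activity, but desalting takes care of that concern.

You do have a promiscuous protein on an open target, so it will probably bind and cut at many incidental positions. That causes trouble when the answer depends on location. In contact mapping it obscures the real site, and dilute nuclear extract can help, probably by supplying competing proteins.

For your question, though, a cut at a weak site demonstrates activity just as well as a cut at the regulatory one. Stay with buffer. Run each batch in duplicate, alongside duplicates of mock-conjugated cysteine-free protein, making eight reactions in one session. Cleave for 10 minutes on ice, and keep the batches that reproducibly cut above the control.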